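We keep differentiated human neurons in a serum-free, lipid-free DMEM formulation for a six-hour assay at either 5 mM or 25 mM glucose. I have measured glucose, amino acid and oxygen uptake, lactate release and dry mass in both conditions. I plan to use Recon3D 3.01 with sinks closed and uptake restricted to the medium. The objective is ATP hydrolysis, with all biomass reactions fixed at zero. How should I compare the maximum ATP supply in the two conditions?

In Recon3D 3.01, biomass phospholipids depend on the generic acyl groups Rtotal, Rtotal2 and Rtotal3, which cannot be made from a lipid-free medium once sinks are closed. A growth simulation therefore needs real acyl-CoAs pooled into those placeholders first. Your biomass reactions are fixed at zero, however, so nothing requires those groups. Glycolysis and respiration work without them, and you can proceed with the unmodified network.

1. Convert your measured rates to mmol per gram dry weight per hour. Subtract changes seen in cell-free wells, particularly for glutamine, which breaks down spontaneously.
2. Close sinks and demands, but leave your ATP hydrolysis reaction open in the forward direction. It may be named as a demand, so check that your script has not shut it.
3. Close uptake of everything except medium ingredients and oxygen, retaining the default secretion bounds.
4. Make one copy of the model for each condition. Bound the measured exchanges by their means and uncertainties, with uptake negative and release positive. Give unmeasured organic nutrients limits no greater than the wells could supply.
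5. In a separate copy, close all uptake, remove any forced secretion and maximise ATP hydrolysis. The result should be zero. Anything higher indicates an open source or an energy-generating cycle that needs fixing.
6. Maximise ATP hydrolysis in each condition. If either problem is infeasible, inspect units, signs and the carbon balance of your measurements before loosening bounds.
7. Run flux variability analysis at the optimum to see how tightly the data determine the glycolytic and mitochondrial contributions.
8. Repeat for each biological replicate, and compare the difference between conditions with the spread among replicates.

Report the values as upper limits consistent with your exchange measurements. Real mitochondria leak protons, so the neurons will probably obtain less ATP than the optimum suggests. Measuring oligomycin-sensitive respiration would give you a useful check on the mitochondrial share.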